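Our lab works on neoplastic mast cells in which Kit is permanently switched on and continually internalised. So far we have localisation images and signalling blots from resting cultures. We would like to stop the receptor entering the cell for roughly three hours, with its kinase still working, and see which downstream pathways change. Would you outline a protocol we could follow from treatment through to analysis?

Block clathrin and raft uptake at the same moment, using 50 µM Pitstop 2 plus 1 µg/mL filipin. A clathrin inhibitor looks sufficient because mutant Kit ordinarily uses coated pits and turns over slowly. Denied that entry, however, it appears to take a filipin-sensitive path to rapid destruction. After three hours you would be studying cells that are short of receptor.

Begin by making DMSO stocks, keeping the filipin fresh and shielded from light. Lay out two matching sets of cultures, each with a vehicle control, the two individual drugs and the mixture. Dose at time zero and hold the cells at 37 °C for three hours without washing. You can substitute 0.45 M sucrose for Pitstop 2, at the cost of osmotic stress. Avoid PKC412, which retains Kit but silences the kinase.

Give the first set 20 minutes in 4% paraformaldehyde, permeabilise it, and immunostain for Kit and transferrin receptor. Lyse the second and blot for those two proteins, with p85 as the loading reference. Keep the mature 160 kDa and immature 145 kDa Kit bands distinct.

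Next, apply two acceptance criteria. Kit must be visible at the plasma membrane, and the ratio of mature Kit to p85 must remain close to vehicle. Showing that transferrin uptake has stopped satisfies neither. Anticipate a lower ratio with Pitstop 2 by itself and a restored one with the mixture. Should restoration fail, adjust the filipin dose while watching for leaky cells, and ask whether serum is sequestering either compound.

Only then compare pathways, dividing each phosphoprotein by its total and using filipin alone to reveal changes caused by cholesterol disruption.

This approach has slim support, its signalling consequences are unsettled, and outcomes vary between labs. Repeat the full four-way comparison in every line you use.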